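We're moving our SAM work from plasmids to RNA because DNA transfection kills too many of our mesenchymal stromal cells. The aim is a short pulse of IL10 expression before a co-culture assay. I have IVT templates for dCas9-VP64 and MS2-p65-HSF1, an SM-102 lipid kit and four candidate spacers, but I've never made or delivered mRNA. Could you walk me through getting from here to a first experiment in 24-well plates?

I'd establish delivery with bought, modified GFP mRNA first, then set the RNA ratio and screen your guides.

1. Order the spacers as end-protected synthetic sgRNAs with the MS2 aptamer scaffold. Ordinary guides won't recruit MS2-p65-HSF1.
2. Linearise the templates and transcribe with N1-methylpseudouridine and CleanCap AG, checking that your promoter is compatible. Add a poly(A) tail if none is encoded.
3. Treat with DNase, purify and check size on a denaturing gel. Remove double-stranded RNA with cellulose, since innate sensing alters MSC immunomodulation.
4. Use SM-102, DSPC, cholesterol and PEG-lipid at 50:10:38.5:1.5 molar, with N/P around 6. Rapidly mix three volumes of RNA in pH 4 citrate with one of lipids in ethanol. Dialyse into PBS and check encapsulation with RiboGreen, aiming above 80%.
5. Seed 25,000 cells per well. Next day, try 100, 250 and 500 ng GFP mRNA in complete medium.
6. At the best tolerated dose, start with dCas9-VP64, MS2-p65-HSF1 and guide at 0.8:0.00625:1 by mass, since excess helper can activate promoters without a targeting guide. MSCs may need a different ratio, so package the RNAs separately and titrate only the helper (0.1 to 100 ng, plus zero) with pooled versus non-targeting MS2 guides. Take the lowest dose giving near-maximal specific induction with little background, then compare each guide, the pool, the non-targeting guide and untreated cells.
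7. Run IL10 qPCR at 24 hours and ELISA at 24, 48 and 72 hours to time the co-culture.

Wash before co-culture so the responder cells don't take up leftover particles. If delivery is poor, try MessengerMAX. If secretion stays low and endogenous activation isn't essential, use IL10 mRNA.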